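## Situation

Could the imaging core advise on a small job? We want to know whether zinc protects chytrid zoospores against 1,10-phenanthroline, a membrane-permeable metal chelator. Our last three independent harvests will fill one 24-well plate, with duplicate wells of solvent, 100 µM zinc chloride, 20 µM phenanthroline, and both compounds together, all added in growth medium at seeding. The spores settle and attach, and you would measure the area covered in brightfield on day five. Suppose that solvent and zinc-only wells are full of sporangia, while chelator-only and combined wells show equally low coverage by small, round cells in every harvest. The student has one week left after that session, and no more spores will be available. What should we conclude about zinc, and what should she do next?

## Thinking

It is tempting to say that zinc does not protect, but let's think about what the spores actually sat in. With phenanthroline alone, the chelator enters and withholds metals, so a spore could settle, round up and stall while remaining alive. In the combined wells, zinc is in fivefold excess, and I know from general chemistry that it binds phenanthroline tightly. Those spores probably met mostly zinc complexes, plus spare zinc.

Could there simply have been too little zinc? The medium will bind some, but that excess makes it a weaker explanation. Was the zinc itself toxic, or a harvest poor? The full zinc-only and solvent wells rule those out. However, zinc alone does not test what happens when a permeable ligand carries it across the membrane. The mixture might relieve the starvation and poison the cells instead. Alternatively, phenanthroline might still be acting through another metal, such as iron or copper.

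By day five, a stalled cell and a dead cell with its wall intact can both be small, round and attached, covering the same area. It could even be that zinc kept cells alive without restoring growth. Equal coverage therefore need not mean equal fate, and more detailed area measurements will not settle it.

What would separate these outcomes is whether the cells can resume growing. She has no new spores, but the treated ones are attached, so changing their medium is easy, and a week exceeds the time the controls needed to fill their wells.

I am confident only that this zinc dose did not restore growth during continuous exposure. She should keep the plate alive and sterile through imaging, then gently wash one well of each inhibited duplicate into plain growth medium, leaving its partner in treatment. She should photograph marked fields straight after washing, so lost cells are not mistaken for dead ones, and follow them daily across all three harvests.

Recovery only after chelator alone would suggest that zinc made things worse, while recovery only after the mixture would indicate protection. Recovery in both would show reversible arrest, and in neither would leave protection undemonstrated.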